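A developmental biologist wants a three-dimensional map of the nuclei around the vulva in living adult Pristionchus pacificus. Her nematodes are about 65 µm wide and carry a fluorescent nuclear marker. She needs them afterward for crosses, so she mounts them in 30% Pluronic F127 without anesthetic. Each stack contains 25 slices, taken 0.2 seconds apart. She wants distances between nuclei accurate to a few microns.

Slices are recorded at different times. If the body moves at speed v, two nuclei imaged t seconds apart acquire a false offset of v × t. Her stack takes five seconds, so keeping this offset within 2 µm requires v ≤ 0.4 µm per second.

Take adult C. elegans as a guide. Gel alone permits an offset near 120 µm, sixty times her allowance. Spacers of 40 µm permit about 24 µm, still twelve times too much. The offset reaches 1–2 µm only when strong friction from the glass joins the gel's resistance, at a compression of about 0.5–0.6.

For gap b and body width d, compression is 1 − b/d. Solving gives b = 0.4d to 0.5d, or about 26–33 µm here. She should add 30 µm beads to the cold F127, press until the coverslip rests on a single layer, and let it gel.

C. elegans recovers well from ten minutes of this, but labs report uneven success with the mount, and another species may differ. She should measure five-second landmark shifts, register residual motion, and check recovered animals against unmounted ones.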